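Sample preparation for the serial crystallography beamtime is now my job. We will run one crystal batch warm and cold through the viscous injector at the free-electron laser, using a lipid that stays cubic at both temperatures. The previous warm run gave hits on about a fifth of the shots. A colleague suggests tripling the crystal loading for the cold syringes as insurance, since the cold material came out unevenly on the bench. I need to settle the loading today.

That suggestion assumes uneven flow costs hits, and the reverse may be true. A warm stream keeps getting knocked off by the pulses. A cold, stiffer one tends to be fatter and can hang on, growing into clumps that put extra crystals in the beam. I might get about twice the hits from temperature alone.

What would tripling do on top of that? With hit fraction H = 0.2, the mean number of crystals per shot is λ = −ln(1 − H), or 0.22. Supposing the stream doubles in width, λ becomes 0.45. The fraction of frames holding exactly one crystal, λ exp(−λ), goes from 0.18 to 0.29, even though more of the hits are overlaps. Tripling would push λ to 1.3, past the optimum of 1, and yield only 0.35. That is a poor return on three times the crystals.

I'll keep the present loading. The widening is only sparsely documented, and our bench test will understate it, so I'll average dozens of beam-on diameters at each temperature and redo this sum. A few minutes of cold data, counted as indexed frames per shot, will settle it.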